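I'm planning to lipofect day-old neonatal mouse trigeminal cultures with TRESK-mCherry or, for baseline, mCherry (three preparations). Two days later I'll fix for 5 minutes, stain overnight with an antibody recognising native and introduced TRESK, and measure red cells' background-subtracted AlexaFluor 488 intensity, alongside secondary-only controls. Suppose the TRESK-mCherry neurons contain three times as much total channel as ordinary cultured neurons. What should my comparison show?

Your antibody sees both forms of TRESK, so the green signal should represent native channel in the mCherry neurons and native plus introduced channel in the TRESK-mCherry neurons. With the usual permeabilisation and an unsaturated detector, intensity should track total channel reasonably well. The red tag contributes very little through standard AlexaFluor 488 filters.

One thing to consider is whether lipofection or mCherry changes native TRESK and so moves your baseline. Your threefold figure is relative to ordinary neurons, whereas your denominator is transfected ones. However, the controls would need to triple their native channel to erase the difference, and raise it by half to bring the ratio down to two. There is no particular reason for mCherry to do that in two days. A shift of 20% either way, as a rough allowance, would give about 2.5 to 3.75, leaving the conclusion intact. Untransfected neurons on the same coverslips also give you a convenient reference.

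The other consideration is nonspecific binding of the primary antibody, which secondary-only controls don't capture. It would add to both groups and compress the ratio. If it made up a fifth of the control signal, for example, a true threefold difference would read as 2.6-fold. It would have to dominate the baseline to hide the increase, and nothing you describe suggests that it does.

You should see clearly brighter staining in the TRESK-mCherry neurons, averaging roughly three times the background-subtracted intensity of the mCherry neurons, perhaps a little less. Both groups should sit above the secondary-only controls, and individual overexpressing cells will vary widely with plasmid uptake. Your comparison is suitable as planned for showing an increase in total TRESK protein.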